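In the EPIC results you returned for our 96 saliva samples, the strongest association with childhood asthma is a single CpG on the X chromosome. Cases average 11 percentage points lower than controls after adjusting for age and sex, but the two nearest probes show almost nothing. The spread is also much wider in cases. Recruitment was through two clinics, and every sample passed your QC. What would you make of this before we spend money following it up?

I would hold off spending, because my first suspicion is a genetic variant at or under that probe. A variant can destroy the CpG or disturb its measurement, and a few extra carriers among cases would give a lower mean, wider spread and unaffected neighbours. Sample QC would not catch that.

These checks use the existing data, in order of priority:

1. Plot individual beta values by sex, marking case status and clinic. Two clusters in boys and up to three in girls suggest genotype. Check dbSNP or gnomAD for variants at the CpG, the extension base and the last five probe bases, including variants common only in your participants' ancestries. Do this even if the probe passed a SNP filter, since older exclusion lists can cover X poorly.
2. Refit within each sex. X inactivation makes both the mean and variance differ between boys and girls, which a sex covariate does not fully handle. Confirm predicted against recorded sex, and see whether a few children drive the result.
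3. Check the probe against published cross-reactivity lists and the Zhou EPIC mask, and inspect its intensity and detection values. If it maps to several places, the signal may not come from X at all.
4. Add clinic, chip and estimated epithelial cell fraction, for example from EpiDISH. Saliva composition varies widely, and clinics may differ in ancestry or collection. Look for the effect within each clinic, and check inhaled steroid use among cases.

Also check how far away the neighbours are. Flat probes within a few hundred bases count against a regional change, whereas probes several kilobases away tell you little.

If you see clusters or find a plausible variant, Sanger sequence untreated DNA from about 12 to 16 children spanning high and low values. If genotype explains the pattern, treat it as a possible genetic association, which 96 samples cannot establish. If the signal survives these checks, use bisulfite pyrosequencing with primers that avoid variants and cover adjacent CpGs, then seek replication in an independent cohort before any functional work.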